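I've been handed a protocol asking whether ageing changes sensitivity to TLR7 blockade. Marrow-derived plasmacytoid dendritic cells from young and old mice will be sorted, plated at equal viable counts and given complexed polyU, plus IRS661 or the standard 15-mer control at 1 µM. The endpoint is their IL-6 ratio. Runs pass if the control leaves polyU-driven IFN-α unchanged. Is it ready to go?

Old marrow might yield fewer pDCs, but sorting and equal plating take care of that.

What bothers me is that the reference is approved on one measurement and then used for another. Any activity that escapes the check goes straight into the denominator, and needn't be equal between groups. I remember that a control fluorescent protein can kill cells that handle proteins poorly, probably by overloading them. Normalising to it makes sensitive and hardy lines look alike.

My two lines are the age groups, and my fluorescent protein is the 15-mer. If it pushes IL-6 up, I'll overestimate blockade. Whether age changes that push is unknown, but if it does, I could report a difference in antagonist sensitivity that belongs to the control.

So it isn't ready. At this dose the 15-mer can increase polyU-driven IL-6 and elicit both cytokines on its own, while passing exactly our IFN-α check. The support is one laboratory's, but it concerns this very cell type.

I'll replace it with 1 µM of a fully phosphorothioated IRS661 scramble, with no 5′ inhibitory motif, CpGs or guanine runs. At both ages I'll cross vehicle, scramble and antagonist with medium, reagent alone and complexed polyU. Runs will pass only if the scramble matches vehicle for IL-6 and IFN-α under all three conditions.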